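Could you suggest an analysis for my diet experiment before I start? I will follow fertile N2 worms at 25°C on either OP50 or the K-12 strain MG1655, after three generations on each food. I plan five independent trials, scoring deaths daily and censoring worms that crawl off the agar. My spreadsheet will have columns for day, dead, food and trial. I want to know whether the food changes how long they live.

Most people would run a logrank test, but it can miss a mean lifespan difference of about 15% here. At 25°C, diet mostly changes early adult mortality, and later deaths dilute that signal as the curves converge or cross. Prespecify the generalized Wilcoxon test, which weights early deaths more heavily. In R's survival package, use `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 1)`. Report logrank (`rho = 0`) alongside it. Give the difference in Kaplan-Meier means with its confidence interval, because a logrank p-value cannot bound that difference.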